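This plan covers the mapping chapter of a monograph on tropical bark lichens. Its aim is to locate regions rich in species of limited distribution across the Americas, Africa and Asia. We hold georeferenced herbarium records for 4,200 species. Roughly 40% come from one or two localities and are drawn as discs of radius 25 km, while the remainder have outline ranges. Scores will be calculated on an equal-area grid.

Two in five of these ranges take their size from our chosen disc, and most are probably underestimates. With inverse-area weights, one disc would count about fifty times as much as a 100,000 km² range, making field stations and expedition camps look like centers of endemism. A floor near the disc size would leave most of these peaks standing.

We will therefore retain every lichen and weight it by 1/(A + c), where A is range area and c starts at 60,000 km². Weights will be summed per cell, with the highest-scoring 10% of land defining centers.

Because that constant is an unvalidated starting point, we will also map c = 0, 5,000, 15,000, 30,000 and 120,000 km². We will adopt the lowest value that largely removes disc-shaped spots at collecting sites while preserving compact, well-documented centers. Going higher risks reducing the map to a species count.

The chapter will identify centers sensitive to c and show smoothed specimen density alongside the final map, since damping leaves some collecting bias.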